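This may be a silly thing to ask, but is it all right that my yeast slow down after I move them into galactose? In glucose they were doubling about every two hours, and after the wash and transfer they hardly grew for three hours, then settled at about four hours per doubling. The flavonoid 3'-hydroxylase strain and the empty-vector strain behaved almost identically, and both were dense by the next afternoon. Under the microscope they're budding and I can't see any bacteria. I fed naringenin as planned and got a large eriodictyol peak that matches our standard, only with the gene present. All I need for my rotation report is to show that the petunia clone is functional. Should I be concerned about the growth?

No, there is nothing to be concerned about, because that is how yeast normally behave in galactose. Glucose represses the genes needed to use it, so the cells pause for a few hours after transfer while they make the transporter and enzymes. They then grow more slowly because galactose is a poorer carbon source for most lab strains, and four hours per doubling is quite ordinary.

Your empty-vector strain slowed by the same amount, which shows that the sugar is responsible and that the petunia protein is no noticeable burden. More importantly, you have the result you need. A large eriodictyol peak that matches the standard and appears only with the gene is good evidence of a functional flavonoid 3'-hydroxylase.

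For the report, I would include the following:

- Show the chromatograms for the standard, the empty vector and the expressing strain on one time axis, with both yeast samples on the same intensity scale. Label naringenin and eriodictyol.

- State how the peak matched the standard, whether by retention time alone or also by UV or mass spectrum, and how many independent cultures you tested.

- Record the strain, vector, galactose concentration, temperature, naringenin concentration and the induction and feeding times, so that the next student can repeat it.

The growth needs only a sentence, such as: "After transfer to galactose, both strains lagged for about three hours and then doubled approximately every four hours."

If you ever want a shorter lag, grow the starter in 2% raffinose, which does not repress the galactose genes, and add galactose directly to 2%. There is no reason to redo this experiment for that, so save a glycerol stock and go ahead with the writing.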